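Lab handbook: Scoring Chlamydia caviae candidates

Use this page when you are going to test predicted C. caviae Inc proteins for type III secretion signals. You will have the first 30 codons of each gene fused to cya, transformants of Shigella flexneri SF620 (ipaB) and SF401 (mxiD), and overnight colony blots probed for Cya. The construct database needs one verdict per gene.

1. Accept ipaB-only halos, which suffice to show a signal.
2. Grow every halo-negative fusion in broth in both strains, since most prove secreted there.
3. Immunoblot exponential-phase pellets and supernatants (concentrated 25-fold) for Cya, to compare release with expression.
4. Reprobe. Pellet-confined cAMP receptor protein excludes lysis, and IpaD in the ipaB supernatant confirms working secretion.
5. Repeat if expression or controls fail or mxiD releases the fusion, as these results are unresolved.
6. Enter a signal for clear ipaB-only release. Enter "no signal detected" for no band, or a mere trace of a very abundant fusion.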